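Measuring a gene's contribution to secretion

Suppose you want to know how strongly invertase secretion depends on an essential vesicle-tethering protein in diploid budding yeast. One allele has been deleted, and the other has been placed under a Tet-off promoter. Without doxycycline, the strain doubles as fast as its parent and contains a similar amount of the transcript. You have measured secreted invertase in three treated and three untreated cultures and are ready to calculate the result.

Dividing treated by untreated activity could make an important gene look minor. That calculation takes the untreated strain as normal, although it has lost one allele and its native regulation. It may already secrete poorly, even with normal growth and transcript levels. Doxycycline would then reveal only the loss of what remained.

The essential step is to measure secretion itself against wild type. First make an add-back by integrating the gene into the conditional strain with its own promoter and terminator, starting with about 1 kb of each flank. Choose a doxycycline dose that lowers the transcript while largely sparing growth. Then assay the parent, conditional strain and add-back together, with and without drug, in independent cultures.

Let W be untreated wild-type activity, U untreated conditional activity and R repressed activity. If doxycycline affects the parent, divide R by the parent's treated-to-untreated ratio. Report the baseline effect U/W, the repression effect R/U and their product, the total effect R/W.

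Read the baseline first. If its confidence interval excludes any meaningful departure from 1, your original comparison is adequate for secretion. If U is low and the add-back restores it, the gene contributes to secretion even when the drug does little, because the defect may already be nearly maximal. If rescue fails, suspect a secondary mutation, a construct effect or a faulty add-back. Without W, you can state only how repression changes this strain.

Confirm the finding in an independent transformant. Heat or cell wall stress may also expose weakness in untreated cells. Because rescue restores both copy number and regulation, include the heterozygous deletion if you need to distinguish them. Even R/W may understate the effect of complete loss.

There is little evidence on how often such strains start out impaired, so let your own baseline decide.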